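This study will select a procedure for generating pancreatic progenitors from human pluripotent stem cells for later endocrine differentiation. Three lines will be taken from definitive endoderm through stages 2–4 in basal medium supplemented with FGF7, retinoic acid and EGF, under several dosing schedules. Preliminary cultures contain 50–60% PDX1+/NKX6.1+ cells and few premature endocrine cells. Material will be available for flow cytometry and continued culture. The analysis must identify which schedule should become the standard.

Every proposed schedule omits BMP inhibition. Double-positive cells made this way can co-express intestinal genes and give very little endocrine output. Neither their abundance nor the rarity of premature endocrine cells will therefore be accepted as evidence of quality.

**Measurement.** At the end of stage 4, each culture will receive a combined PDX1, NKX6.1 and CDX2 stain. Definitive endoderm will provide the negative control.

**Main progenitor statistic.** CDX2 will be plotted against NKX6.1, and co-expression will be reported for each line and run as 100 × (triple-positive events ÷ all PDX1+/NKX6.1+ events). Total CDX2 will not be used for ranking, because it includes NKX6.1-negative cells that also occur in productive cultures. Analysis of PDX1-negative cells would overlook the affected population entirely.

**Shortlisting.** Preference will go to schedules producing abundant, predominantly CDX2-negative progenitors. In the absence of a validated threshold, line-specific limits will be derived from subsequent C-peptide+/NKX6.1+ yields.

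**Contingency.** High co-expression will trigger an added arm with 50 ng/mL Noggin across stages 2–4. This or any substitute will advance only if CDX2 declines and PDX1/NKX6.1 is maintained. Shorter Noggin exposure is not expected to satisfy both requirements. Lines will be assessed separately, since Noggin during stage 2 can impair progenitor formation.

**Selection.** Shortlisted arms and the unmodified procedure will undergo the same endocrine induction concurrently. NEUROD1 and NKX2.2 at approximately three days will be the interim readout, and C-peptide+/NKX6.1+ yield will determine the choice. No arm will be adopted on low CDX2 alone. Restricting inhibition to 100 nM LDN193189 in stage 2, for example, can match sustained Noggin on progenitor markers while leaving endocrine differentiation unimproved.

**Interpretation.** Evidence for the Noggin benefit is limited, and the concurrent controls will test it locally. CDX2 will be treated as a warning marker without any claim of causation. Conclusions will apply to the induction used and will not extend to maturity or performance after transplantation.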